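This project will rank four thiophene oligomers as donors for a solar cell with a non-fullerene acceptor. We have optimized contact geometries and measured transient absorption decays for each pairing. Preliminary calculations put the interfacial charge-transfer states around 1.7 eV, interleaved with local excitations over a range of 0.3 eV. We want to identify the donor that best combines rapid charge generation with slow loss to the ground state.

All couplings, including those to the ground state, will come from multistate fragment charge difference.

The ranking depends most on this choice. Mixing with nearby local excitations can add a spurious transition charge, which a two-state calculation multiplies by the full recombination gap. The resulting coupling can be 30 to 100 times too high, and the rate roughly a thousand to ten thousand times too high. Charge-generation couplings should change by at most about a factor of three in either direction. Because some recombination channels may be unaffected, we cannot expect errors to cancel between donors. No state will be exempted because it looks nearly pure.

Each pairing will undergo the following analysis.

1. We will recompute the excitations with an optimally tuned range-separated functional.
2. We will construct the complete donor-minus-acceptor charge matrix, covering the ground state and all low-lying local and charge-transfer states, including strong absorbers.
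3. We will diagonalize that matrix, assigning eigenvalues near 0 to the neutral block and those near ±2 to charge-transfer blocks.
4. We will apply the same transformation to the adiabatic Hamiltonian, rediagonalize within blocks, and extract the couplings between them.
5. We will repeat with additional higher states until the couplings converge, paying closest attention to recombination.
6. We will determine driving forces at relaxed geometries with state-specific solvation, since linear response can leave charge-transfer energies too high.
7. We will combine Marcus–Levich–Jortner rates for all channels with internal conversion in a kinetic model, flagging any strongly coupled or delocalized cases as outside its scope.

Evidence on the generality of the overestimate is mixed, so the analyst should tabulate two-state values alongside the converged ones. Predicted decays will also be compared with our measurements. Agreement will count as indirect support, given the sensitivity of inverted-region rates to driving force and reorganization energy.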